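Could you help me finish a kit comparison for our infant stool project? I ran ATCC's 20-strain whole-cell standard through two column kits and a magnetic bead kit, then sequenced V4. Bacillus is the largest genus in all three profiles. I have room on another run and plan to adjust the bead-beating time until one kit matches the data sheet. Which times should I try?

Keep your current times for now. That product can give roughly 30% Bacillus instead of about 6%, even with kits that handle stool well. Tuning lysis to its sheet could make your infant profiles worse.

Use the run to extract both it and Zymo's whole-cell mock, twice per kit. Include blanks, matching DNA standards to expose errors after extraction, and unpooled stool from three infants split across kits.

For expected shares, multiply each cell fraction by its 16S copy number and divide by the total of those products. Compare by genus using observed-to-expected ratios and Bray-Curtis dissimilarity.

If all three kits recover Zymo within about threefold while badly inflating ATCC's Bacillus, report the ATCC result and choose using Zymo, blank contamination and ease of use. A kit that alone fails both is suspect. Also make sure that infants differ much more than kits do.

The excess is unexplained and thinly documented, so Bacillus qPCR and a fresh lot are worthwhile checks.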